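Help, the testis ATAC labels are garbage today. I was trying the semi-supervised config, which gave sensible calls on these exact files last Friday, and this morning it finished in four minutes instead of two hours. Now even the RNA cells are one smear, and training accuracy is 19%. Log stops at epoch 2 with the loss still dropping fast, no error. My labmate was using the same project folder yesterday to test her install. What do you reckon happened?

My bet is that your labmate set the epochs to 2 for her install test and the setting is still there. A clean exit with the loss still falling means the model barely trained, which explains the RNA smear too.

Compare today's config with Friday's log or the git history, looking at max epochs and any debug or quick-test flag, and ask her what she changed. If the config is untouched, check the launch script and any override files, then whether her install changed package versions or early stopping defaults.

Restore Friday's settings and rerun into a fresh output folder, so you don't pick up her checkpoints or cached test data. Copy Friday's results somewhere safe first. If it gets past epoch 2, you should be back on course.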